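Staining with the lectin IB4 is meant to count microglia, the brain's resident immune cells. In mixed rat cultures it picks out the round ones, but branched ones can fade into the background. An antibody against Iba1 reveals both.

Database screening is meant to list a bacterium's genes. It can omit *ail* from *Yersinia enterocolitica*, probably because its reference is a poor match, although annotation recovers the gene. In each case one variety escapes detection until it is sought another way.

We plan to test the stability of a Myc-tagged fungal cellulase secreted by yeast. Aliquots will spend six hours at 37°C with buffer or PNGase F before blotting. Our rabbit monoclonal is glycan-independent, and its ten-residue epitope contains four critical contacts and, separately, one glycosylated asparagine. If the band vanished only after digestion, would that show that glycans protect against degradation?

Survival is being judged through one small feature that the treatment changes, so conversion could pass for destruction. Digested cellulase might be overlooked like the branched cells or the unmatched gene, exaggerating degradation.

With an overlapping epitope, PNGase F can remove all signal even when the glycan and its asparagine seem dispensable. Its conversion of asparagine to aspartate is a possible cause. For an untested antibody, settle the suspicion as follows.

1. Run equal amounts of untreated, EndoH-treated and PNGase F-treated protein. EndoH retains the asparagine and may retain binding.
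2. Stain for total protein, including a lane of PNGase F alone, which runs near 35 kDa.
3. Probe duplicate blots with the monoclonal and anti-Myc.
4. If both blots are blank, check transfer, and suspect protein loss if the stained band is also missing.
5. If stain and tag persist without the monoclonal signal, record lost recognition.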